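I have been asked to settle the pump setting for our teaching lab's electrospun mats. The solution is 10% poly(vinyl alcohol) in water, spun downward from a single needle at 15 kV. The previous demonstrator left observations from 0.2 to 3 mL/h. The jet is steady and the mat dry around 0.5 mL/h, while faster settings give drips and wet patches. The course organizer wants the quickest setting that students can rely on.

Is it worth trying far higher rates? It would be for ethyl cellulose in aqueous ethanol, which can pass through an unstable range and spin steadily again at 100–150 mL/h. There, fast flow probably outruns drying at the tip, and ethanol loss may precipitate the polymer in flight. But my only solvent is water, which evaporates slowly and leaves no nonsolvent behind. These wet patches mean that liquid is arriving faster than it can dry. I will use 0.5 mL/h, confirm it on a repeat run, and check the fibers by microscopy.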